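Reading quickly, I'd have called it a fusion artifact. A protein is blocked by an attached tail mimicking its binding partner, and a control tail with a disabling mutation blocks it equally well. But the mutant probably still binds, being leashed right beside its site. A scrambled tail can leave the protein fully active.

I'd have misread the biotin case too. An enzyme missing its catalytic serine can support bacterial growth, as though the serine were irrelevant. Cells need mere traces of biotin, and plenty of a very poor enzyme supplies them. Both supposedly dead controls seem to retain something that circumstances magnify.

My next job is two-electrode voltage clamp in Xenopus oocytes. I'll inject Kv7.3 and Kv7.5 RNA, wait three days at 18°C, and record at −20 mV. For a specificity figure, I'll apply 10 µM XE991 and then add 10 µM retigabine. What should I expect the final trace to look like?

Here is another control presumed dead. XE991 supplies the handicap, as the mutations did, and retigabine compensates, as tethering or overproduction would. I suspect that current will climb again, tempting me to blame a native oocyte channel.

The analogies can't tell me how far, but the pharmacology helps. In transfected cells, this dose of XE991 spares about half of Kv7.3/7.5 current, and retigabine can produce an overshoot of baseline. Kv7.4, blocked by over 80%, stays low. Published experience is mixed, and oocytes may differ, so I'll measure it.

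I'll add Kv7.4 oocytes and record vehicle, blocker and combined currents in both groups. Unlike a mutation, my handicap is adjustable, so I'll also raise XE991 stepwise. Rescue should dwindle, and I'll consider another target only if it persists once block is demonstrably almost total.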